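It would be easy to read the memory-like T cells in an ageing CD4-Cre knockout as a product of gene loss. Yet they may still have the gene. Rare CD8 cells escape deletion and, if the mutants dwindle, expand and acquire memory markers, disguising the decline.

I've also been reading about human neural grafts. Some cells silence their fluorescent tag on becoming neurons, despite its supposedly dependable insertion site, so recordings from glowing cells may underrate maturity. In both stories, a trusted genetic tool covers fewer cells than its user supposes.

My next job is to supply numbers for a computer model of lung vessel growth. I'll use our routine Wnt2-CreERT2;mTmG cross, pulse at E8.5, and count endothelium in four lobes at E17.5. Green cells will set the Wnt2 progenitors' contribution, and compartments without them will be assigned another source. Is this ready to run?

That assignment treats one short exposure as a census, although anything it misses will keep growing under the wrong name. My unrecombined progenitors match the undeleted T cells, and their offspring drop out of the count like the dark neurons. I can't infer outgrowth or silencing from the resemblance, but the error is clear: the model would undervalue this lineage and might give capillaries a wholly separate origin.

So it isn't ready. Reporters sharing Rosa26 can differ more than tenfold in recombination, and this driver labels far more cells with dim R26R-EYFP than with mTmG, including capillaries. I'll breed littermates carrying either one, compare labelled fractions within several litters, and count from anti-GFP-stained EYFP sections. The ratio varies too much to rescale mTmG counts, so the model will get EYFP fractions, entered as lower bounds.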